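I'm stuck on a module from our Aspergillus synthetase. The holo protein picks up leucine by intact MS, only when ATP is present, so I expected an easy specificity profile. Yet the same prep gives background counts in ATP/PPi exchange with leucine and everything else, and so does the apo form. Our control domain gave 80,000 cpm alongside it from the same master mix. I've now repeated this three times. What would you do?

I would trust the leucine loading and get the profile by hydroxylamine trapping. Loading needs only one forward turnover, whereas exchange needs many trips through the reverse reaction, so an active module can pass one test and fail the other. Trapping needs only the forward reaction.

For each substrate, incubate 300 µL of 10 µM apo protein, 5 mM amino acid, 10 mM ATP, 15 mM magnesium chloride, 150 mM hydroxylamine and 75 mM Tris, all at pH 8, for 16 hours at 30 °C. Add an equal volume of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl, spin, and read at 540 nm. Subtract each substrate's no-enzyme blank and rank those clearly above a no-amino-acid control.

Meanwhile, assay your control domain by exchange with its own substrate three ways: alone, with your module, and with the module's storage buffer. Preincubate the additions with the master mix for 15 minutes, then start with the control enzyme. The result separates these possibilities:

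- If the counts survive, your module probably just exchanges poorly, which is my best bet. Its adenylation may be effectively irreversible, or it may turn over slowly or bind added pyrophosphate weakly. At most, try the apo form once at 5 to 10 µM with 5 mM leucine and 0.1 and 1 mM pyrophosphate, sampling up to two hours. Keep magnesium near 5 mM and watch for precipitate.
- If only the protein kills the signal, suspect co-purifying E. coli pyrophosphatase. Traces invisible on a gel can destroy the label while helping loading along. Confirm by incubating the prep with pyrophosphate and magnesium and testing for phosphate with malachite green. Add an ion exchange step, since the roughly 120 kDa hexamer can travel with a module on gel filtration.
- If the buffer also kills it, exchange the protein into HEPES with modest salt. Phosphate and high salt are the usual suspects.

You can also get the profile by MS, which already works. Incubate about 5 µM holo protein with 2 mM ATP and 0.5 mM of each candidate, and acid-quench at 1, 5 and 30 minutes. Follow with competitions against leucine, because long single-substrate incubations flatter poor substrates. Leucine and isoleucine both add 113 Da, so use a labelled version of one, and include an ATP-only control to exclude carried-over amino acid.

If you need kinetic constants or have close candidates, try the hydroxylamine-coupled MesG assay, which runs forwards and tolerates pyrophosphatase.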